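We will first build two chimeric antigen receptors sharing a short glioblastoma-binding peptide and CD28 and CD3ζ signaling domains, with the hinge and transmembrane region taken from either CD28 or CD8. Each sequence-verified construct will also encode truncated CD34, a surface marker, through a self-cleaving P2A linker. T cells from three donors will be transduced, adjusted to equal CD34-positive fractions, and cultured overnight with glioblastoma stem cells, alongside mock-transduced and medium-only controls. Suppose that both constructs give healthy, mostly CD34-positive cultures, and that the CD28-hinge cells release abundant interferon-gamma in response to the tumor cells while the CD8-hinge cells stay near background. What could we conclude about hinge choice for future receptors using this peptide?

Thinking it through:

Poor transduction or unhealthy cells would be the simplest explanation for a silent culture, but both products are healthy and matched for CD34-positive fraction. Testing both constructs in the same three donors also makes donor variation an unlikely cause. Spontaneous signaling by the CD28 version could produce abundant interferon-gamma without recognition, although that would appear in the medium-only wells, while mock-transduced cells would reveal ordinary reactivity against the tumor. With those controls low, the positive response is credible.

The negative response is harder to interpret, because equal CD34 does not mean equal receptor at the cell surface. P2A separates the two proteins during translation, after which each folds and travels independently. CD34 can reach the membrane normally while the receptor misfolds, remains in the endoplasmic reticulum or is rapidly degraded. Sequence verification excludes none of these outcomes. The CD8 cells could therefore be strongly CD34-positive while displaying almost no peptide. That would look identical to a well-displayed receptor whose hinge gives poor reach or weak signaling. The distinction matters for future designs, since a display failure might be peculiar to this junction and be repaired by a small linker change.

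The transmembrane region also changes along with the hinge. The CD28 version can promote pairing with native CD28, which may strengthen responses to a weakly bound target. Even with equal surface expression, any advantage would therefore belong to the hinge and transmembrane region together, and could not be assigned to the hinge alone.

The result would justify carrying this particular CD28 construct forward, but it would not show that the peptide needs a CD28 hinge or that CD8 hinges are generally unsuitable. That limit is clear, although failed display is only one plausible cause. Before drawing a design rule, stain intact cells for the receptor itself, using a reagent against the shared peptide or an identical extracellular tag. Comparable staining would support a functional advantage for the CD28 module, whereas weak staining would point to defective display.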